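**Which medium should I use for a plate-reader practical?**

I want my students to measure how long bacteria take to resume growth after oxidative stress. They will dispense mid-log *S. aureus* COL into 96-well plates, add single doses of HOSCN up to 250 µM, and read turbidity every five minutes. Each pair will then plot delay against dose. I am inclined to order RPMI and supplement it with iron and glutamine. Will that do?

Order LB. With RPMI, your class risks plotting a flat line and blaming the reagent. It seems sensible to keep an oxidant away from rich broth, yet COL in supplemented RPMI grows through 250 µM HOSCN without notable delay. LB gives you the graded response you want: around an hour's pause near 135 µM and around two hours at 250 µM, with normal growth afterward.

Grow the cells to an OD540 of 0.5, measured in a cuvette, since raw well readings have a different light path. Just before class, make HOSCN with lactoperoxidase and filter the enzyme out. Assay it by 2-nitro-5-thiobenzoate bleaching in a 1 cm cuvette, multiplying the drop in A412 by the dilution factor and dividing by 28,300 to get mol/L.

Aeration differs in wells, so let the students determine the exact timings. Have them record for about four hours and measure how far each recovered curve is shifted in time from the buffer control. Lay out the plates in LB with equal-volume additions giving 0, 94, 136, 176 and 250 µM.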